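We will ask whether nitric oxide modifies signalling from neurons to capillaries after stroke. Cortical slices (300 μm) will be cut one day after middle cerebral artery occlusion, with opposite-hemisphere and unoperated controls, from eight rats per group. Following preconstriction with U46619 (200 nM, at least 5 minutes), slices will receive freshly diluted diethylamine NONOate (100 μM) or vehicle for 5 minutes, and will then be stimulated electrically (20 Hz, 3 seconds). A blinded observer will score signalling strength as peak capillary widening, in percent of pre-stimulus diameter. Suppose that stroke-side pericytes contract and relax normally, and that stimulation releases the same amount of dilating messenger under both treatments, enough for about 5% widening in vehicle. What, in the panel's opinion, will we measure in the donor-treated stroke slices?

Let's sketch capillary diameter through the protocol. Slices lack perfusion pressure and have little tone, so we add U46619 to contract the pericytes. Stimulation then widens the capillary by releasing some of that contraction. Our score therefore depends on both the neuronal message and how much tone remains to be released.

Between those steps, we add a powerful dilator. Diethylamine NONOate releases nitric oxide with a half-life of roughly two minutes at 37 °C, and longer in a cooler bath. At 100 μM, it should supply far more than is needed to activate guanylyl cyclase, even allowing for consumption by tissue. Since these pericytes relax normally, we expect substantial widening before stimulation begins.

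How much does that matter? As a rough illustration, a 5 μm capillary might constrict to 4 μm, and a 5% response in vehicle then adds 0.2 μm. If the donor returns it to 4.9 μm, the same increment would score about 4%, so the larger denominator alone is a modest problem. But only 0.1 μm of relaxation remains, which caps the response at about 2%. With complete relaxation, we would see none. Continued U46619 may preserve some tone, and nitric oxide might help by suppressing 20-HETE synthesis, but that suppression would also relax the vessel before stimulation.

We should therefore expect wider starting capillaries and an evoked response well below 5%, possibly near zero, despite identical messenger release. Reading that as nitric oxide weakening neuronal signalling would be a mistake. We should record absolute diameters before U46619, before and after the donor, and after stimulation, then establish maximal diameter in calcium-free solution. To compare signalling, we need to lower the donor dose or adjust U46619 until pre-stimulus tone matches, and confirm that a direct dilator can still widen both groups equally.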